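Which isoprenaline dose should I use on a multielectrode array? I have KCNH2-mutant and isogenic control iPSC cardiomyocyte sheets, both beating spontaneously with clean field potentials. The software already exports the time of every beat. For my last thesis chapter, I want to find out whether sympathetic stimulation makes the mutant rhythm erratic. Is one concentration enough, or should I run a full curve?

Isoprenaline is the standard challenge, but no dose reproduces what the nerves do. KCNH2 variants can make sympathetic neurons themselves hyperactive. A bath agonist may regularize mutant beating even when neuronal firing would disrupt it.

Grow sympathetic organoids from both lines, confirm PHOX2B, TH and DBH, and fuse them to the muscle at day 40. Allow six weeks of coculture. Include all-control wells, all-mutant wells, and mutant neurons on control muscle to isolate the neuronal contribution.

Record baseline, add 100 nM atropine because the organoids also contain cholinergic neurons, and give 30 µM nicotine while recording. **Use the first 30 seconds**, since an equilibration wait could hide the response. Compare the standard deviation of beat intervals with baseline and between groups, checking traces for extra beats. Run 1 µM isoprenaline separately. Irregularity that persists under 1 µM propranolol can still be neuronal.

This rests on limited work in rings, so check that your innervated controls accelerate and that neuron-free mutant sheets ignore nicotine. If time runs out, report the agonist response without ruling out sympathetic triggering.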